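Passing the mean motion check does not clear scrubbed fMRI data

After high-motion frames are scrubbed, functional connectivity can pass a quality check against mean head motion in the retained frames while still varying with how many frames each participant lost. Checking mean motion alone misses this and carries the dependence into your comparisons between people. It happens in human resting-state fMRI processed with CONN, at some scanning sites and not others. Be alert whenever you compare participants who lost different amounts of data.

Mean framewise displacement, averaged over retained frames, leaves out everything you scrubbed. It does not directly record the largest movements or the amount of data lost, including frames removed for global signal jumps. One possible explanation for the remaining dependence is that heavily scrubbed participants have ordinary mean motion but noisier or biased connectivity. Alternatively, one or two atypical people could dominate the correlations in a small sample.

After denoising, correlate each connection's strength across participants with three measures: mean motion, the number of scrubbed frames and the proportion of frames retained. A workable way to run this QC-FC check is within each site, using connections among 1,000 fixed grey matter voxels and permuting participants to obtain a null distribution. Aim for over 95% overlap between the observed and null distributions on all three measures, treating that cutoff as a convention. Data that pass before denoising can fail afterwards, so check the version you will analyse.

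Exclude participants with corrupted images, failed normalisation or a retained proportion more than three interquartile ranges below the whole dataset's first quartile. Together, these exclusions improve the overlap and clear most failing sites. Then recompute all three checks.

If a site still fails, a workable next step is to remove participants with the lowest retained proportion, one at a time, rechecking after each. Because the score itself tells you when to stop, a pass reached this way is not independent evidence of better data. If a few removals are not enough, try different denoising and check again, although this is not an established fix.

A pooled sample can still fail on proportion retained when every site passes, so also check the pooled data if you will analyse them together. Do not assume that the pattern or the benefit of exclusions is the same with other software, scrubbing thresholds, motion definitions or large single-site samples. Run all three checks there too.

If you scrubbed, do not accept the data on mean motion alone. Test frame loss as well, and settle exclusions and denoising before testing your hypothesis.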